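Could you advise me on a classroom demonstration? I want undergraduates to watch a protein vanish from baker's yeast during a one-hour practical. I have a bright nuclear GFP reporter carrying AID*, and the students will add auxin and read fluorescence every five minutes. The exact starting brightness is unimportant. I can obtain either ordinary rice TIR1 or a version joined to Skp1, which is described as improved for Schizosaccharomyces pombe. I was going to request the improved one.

Request ordinary TIR1 and express it at a moderate level. The improvement does not reliably carry over to baker's yeast, where adding Skp1 can weaken degradation even though it should help the ligase form. Expect the nuclear glow to fade in some twenty minutes with ordinary TIR1, while the fusion could need a couple of hours. The fusion does protect starting brightness, which otherwise drops by about a third, but you can afford that loss. These figures are only lightly tested, so rehearse with 1 mM of the auxin NAA and a receptor-free control.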